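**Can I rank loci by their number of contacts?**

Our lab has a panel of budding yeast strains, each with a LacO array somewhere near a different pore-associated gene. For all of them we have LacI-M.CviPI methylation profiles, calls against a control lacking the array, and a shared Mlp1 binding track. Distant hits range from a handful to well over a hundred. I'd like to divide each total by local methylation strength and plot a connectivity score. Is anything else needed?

You need one more column, giving the distance from each insertion to its nearest Mlp1 peak, whether upstream or downstream. That distance can shift a total by anything from a few-fold to more than an order of magnitude. The likely reason is that an array pinned next to a pore encounters fewer regions to methylate. Dividing by local strength won't correct it, because local contacts barely respond to this spacing.

Plot totals against the new column, then sort the panel:

- Below about 3 kb, flag low totals as possibly limited by placement.
- Between 3 and 6 kb, be cautious, since sensitivity seems to climb steeply near 6 kb.
- At 6–9 kb, rank strains with similar spacing against each other.
- Much farther out, analyze strains separately, as their partners increasingly fall away from pore sites.

To bring a flagged gene into the ranking, reinsert its array 7–9 kb from the anchor and measure again. The evidence is too thin to support a numerical correction factor, and the new strain tests directly whether position mattered.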